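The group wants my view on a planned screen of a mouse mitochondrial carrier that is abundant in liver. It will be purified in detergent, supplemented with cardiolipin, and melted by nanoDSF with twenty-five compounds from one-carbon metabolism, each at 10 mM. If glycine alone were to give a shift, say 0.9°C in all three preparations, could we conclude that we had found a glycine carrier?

It would make an attractive story, given how much glycine liver mitochondria consume. Yet all the contrasts are between compounds, and there is none between proteins. Being the only compound to affect a target is different from affecting only that target. A broadly acting additive can satisfy the first description perfectly. Our twenty-four negatives would make glycine look selective without testing whether our carrier responds any differently from its neighbours, and we might name the protein for a job it doesn't do.

And 0.9°C is an awkward number. Glycine, like alanine, can give detergent-purified mitochondrial carriers an unexplained, nonspecific lift of some 0.5 to 1°C at only 10 mM. Three agreeing preparations wouldn't distinguish that from recognition, and nor would adding alanine and getting a second hit. My answer is no: I'd write that the shift is insufficient to identify a substrate.

I won't dismiss it with a cutoff either, since real glycine carriers exist. I'll request the oxoglutarate, phosphate and ADP/ATP carriers and run them beside ours with 0, 10 and 50 mM glycine, in matching buffer, detergent and lipid. Then I'll compare each protein's change from its own zero. If they rise together, we need more compounds. If ours rises well beyond the others, I'll propose measuring glycine uptake in liposomes.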